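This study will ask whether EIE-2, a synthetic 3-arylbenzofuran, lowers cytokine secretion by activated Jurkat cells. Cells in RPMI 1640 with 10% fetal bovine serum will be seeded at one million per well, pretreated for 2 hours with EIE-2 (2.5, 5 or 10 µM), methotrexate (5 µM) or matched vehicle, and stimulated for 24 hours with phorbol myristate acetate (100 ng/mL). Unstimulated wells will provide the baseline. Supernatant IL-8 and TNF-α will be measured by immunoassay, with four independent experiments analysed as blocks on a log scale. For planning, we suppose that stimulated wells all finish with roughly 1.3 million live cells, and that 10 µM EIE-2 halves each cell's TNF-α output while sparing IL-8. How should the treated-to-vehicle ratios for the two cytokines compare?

At 10 µM EIE-2, the treated-to-vehicle ratio should be about 0.5 for TNF-α and about 1.0 for IL-8, so the TNF-α ratio should be half the IL-8 ratio.

The amount of cytokine in a supernatant reflects both the number of secreting cells and the output of each. A compound that killed cells or slowed their growth could therefore appear anti-inflammatory, but that would require fewer live cells in treated wells. Here all stimulated wells start at one million and finish near 1.3 million, leaving no meaningful room for a twofold effect from cell number. Cell loss would also tend to lower both cytokines together, whereas IL-8 from the same wells is preserved.

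We will calculate treated-minus-vehicle log differences within each of the four experiments and back-transform their means and confidence intervals. The expected log2 differences are about −1 for TNF-α and 0 for IL-8. That pattern will be read as selective suppression of TNF-α secretion per cell, with the 2.5 and 5 µM wells showing how it depends on dose.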